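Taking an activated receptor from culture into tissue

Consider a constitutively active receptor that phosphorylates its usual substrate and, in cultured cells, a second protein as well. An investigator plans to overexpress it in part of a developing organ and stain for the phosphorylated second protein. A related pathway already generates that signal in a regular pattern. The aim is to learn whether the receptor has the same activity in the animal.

Measure first whether the existing pattern weakens. Process driver-only and receptor-expressing specimens together, select a region where staining is normally strong, and express its intensity inside the domain relative to comparable tissue outside. Knockdown of the related pathway's receptor shows what inhibition looks like.

A search for ectopic staining alone would overlook such a loss. Activated Baboon increases phospho-Mad in cultured cells given excess Mad, but eliminates its gradient in the fly larval wing pouch. If this comes from sequestering a partner that the two pathways share, other receptors with shared partners may behave similarly.

Whether the receptor can generate the signal is a separate experiment. Deplete its preferred substrate in both the presence and the absence of the transgene, then repeat the combination with the related pathway's receptor knocked down. For Baboon, dSmad2 depletion uncovers strong phospho-Mad that neither manipulation gives alone and that survives Thickveins knockdown.

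The investigator should therefore include both experiments, and classify the transgene as an inhibitor of the related pathway if the inside-to-outside ratio drops below the driver-only value.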